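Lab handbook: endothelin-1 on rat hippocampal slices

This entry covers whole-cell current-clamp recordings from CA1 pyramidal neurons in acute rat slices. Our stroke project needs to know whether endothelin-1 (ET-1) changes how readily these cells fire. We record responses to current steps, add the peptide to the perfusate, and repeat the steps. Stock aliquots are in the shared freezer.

1. Start at 50, 100 and 200 pM, made with 25, 50 and 100 µL of 100 nM ET-1 per 50 mL of perfusate. Avoid the customary nanomolar doses. Slice vessels still contract, and from about 1 nM their constriction can destabilize recordings and abolish spikes, mimicking inhibition.
2. Image a large nearby vessel before and during each dose, using a fresh slice each time. Go lower if it narrows or the tissue moves. These starting doses come from limited evidence in mouse amygdala, so rat hippocampus needs its own check.
3. Keep the highest dose that leaves vessels unchanged and series resistance within 15% of baseline for 30 minutes. Larger effects above that dose cannot be assigned to neuronal receptors.
4. Measure firing frequency and threshold current with 500 ms steps from 0 to 500 pA. Run time-matched vehicle to account for drift, and assume nothing about the direction of the effect in CA1.
5. If nanomolar ET-1 has silenced a cell, repeat at 200 pM or less. Controls cannot rescue that recording, because vehicle constricts nothing and antagonists also block vascular receptors.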